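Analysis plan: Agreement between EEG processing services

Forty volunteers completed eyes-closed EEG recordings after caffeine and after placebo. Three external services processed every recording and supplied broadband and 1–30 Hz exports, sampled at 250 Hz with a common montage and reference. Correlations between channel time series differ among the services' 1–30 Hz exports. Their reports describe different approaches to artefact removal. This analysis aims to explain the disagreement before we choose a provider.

We will verify filtering before ranking artefact methods, because an export's label may misdescribe its contents. ABIDE's fMRI files have this fault: three pipelines are band-passed as stated, but NIAK's "filtered" and unfiltered series are identical.

For each recording and service, we will compute the maximum absolute difference between exports, treating zero as an ineffective option. Spectra will establish whether duplicates are both filtered or both broadband. Attenuation above 30 Hz will be the criterion, since drift correction also removes slow activity.

We will then apply one 1–30 Hz filter to all confirmed broadband exports. Correlations will be converted with z = arctanh(r), and gaps between services will be calculated within each recording before and after matching. The primary outcomes will be the change in each gap and the amount remaining. We assume no effect size, because fMRI expectations may not transfer to EEG.

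Any mismatch will be reported first. Artefact procedures will then be varied individually to investigate the remainder. If spectra show matching filters, those tests will begin immediately.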